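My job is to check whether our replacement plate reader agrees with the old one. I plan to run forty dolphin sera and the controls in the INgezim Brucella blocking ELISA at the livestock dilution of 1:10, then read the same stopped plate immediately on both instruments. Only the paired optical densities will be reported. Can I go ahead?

Livestock settings in another species give me pause, because a blocking test counts any obstruction of binding as antibody. At 1:10 this kit calls some brucellosis-free dolphins positive, probably through nonspecific or cross-reactive blocking, which is why diagnostic screening provisionally uses 1:20.

That may well happen on my plate, but it only misleads someone who turns a well's colour into an animal's status. I am asking whether two instruments see the same colour, and a well that is pale for the wrong reason is equally pale in both. I'll keep 1:10, use the same wavelength on each reader, and plot each well's difference against its mean.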